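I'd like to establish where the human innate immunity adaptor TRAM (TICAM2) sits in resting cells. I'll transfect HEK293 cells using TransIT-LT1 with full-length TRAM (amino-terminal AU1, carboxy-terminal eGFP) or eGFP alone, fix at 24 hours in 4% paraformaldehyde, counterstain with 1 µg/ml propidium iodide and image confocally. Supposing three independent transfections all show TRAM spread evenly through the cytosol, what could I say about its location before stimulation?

The amino-terminal AU1 tag is the problem. TRAM is normally myristoylated on glycine 2 after its initiator methionine is removed, and this lipid, together with nearby basic residues, anchors it to the plasma membrane and endosomal and Golgi membranes. N-myristoyltransferase needs that glycine at the very amino terminus, so even a short tag in front of it prevents the modification.

An even cytosolic signal is therefore what I would expect from this construct, and it would tell you little about where native TRAM sits before stimulation. Three transfections would reproduce the same artifact, and the eGFP-only control would not reveal it.

Remove AU1, or move it to the carboxy terminus, and image TRAM-eGFP with its native amino terminus at low expression. Include a G2A mutant alongside it, with plasma membrane and endosomal markers. The wild-type fusion should outline the cell and label intracellular vesicles, while G2A should look diffuse, like your present construct.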